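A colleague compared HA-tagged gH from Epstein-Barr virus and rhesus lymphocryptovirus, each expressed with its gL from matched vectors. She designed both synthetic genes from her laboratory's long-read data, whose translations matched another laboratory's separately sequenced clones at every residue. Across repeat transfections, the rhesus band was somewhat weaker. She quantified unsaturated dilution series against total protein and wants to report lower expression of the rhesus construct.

Her reading is sound. A weak band can mislead when a gene is copied from an unconfirmed reference. RefSeq rhesus gH, for example, has a probable in-frame assembly error near residue 614 that removes a cysteine and severely impairs expression, however well the constructs are matched. Her designs, however, came from sequences on which independent sources agree at every residue, so a copied database error does not explain this gap. She should report the normalised ratio and its variation between transfections as a difference under these expression conditions.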